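What else must go right before a test can say yes? To demonstrate vision by following a moving pattern, a tadpole must both see and swim. After a meal it often rests, probably from satiety, and scoring it as a failure understates how many animals can see.

To give a strong diffraction signal in electron microscope images, motor proteins must both coat a microtubule and sit in regular positions. A floppy mutant binds well but appears sparse. In each case, failing a side condition is mistaken for lacking the property.

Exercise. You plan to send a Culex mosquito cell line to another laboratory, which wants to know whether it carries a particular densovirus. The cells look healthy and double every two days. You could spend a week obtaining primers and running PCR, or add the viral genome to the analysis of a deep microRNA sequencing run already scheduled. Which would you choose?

Solution. One option relies on an intermediary to generate the evidence, and an inactive intermediary makes positives disappear. Sequencing needs the host to process viral RNA, just as the other tests need movement or order. It could lead you to ship infected cells with a clean report.

Choose PCR. In Anopheles cells, persistent densovirus can leave abundant small RNAs in one stock and essentially none in another of the same line. The reason is unsettled, and Culex may or may not behave alike, so an empty library would leave the question open. Extract DNA from the stock being shipped, amplify two viral regions and a host gene, and include positive and water controls. Write "virus not detected" only if both viral reactions are negative and the controls work.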